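Closely agreeing replicates might persuade you that an allergen test is accurate. Yet in baked food, an antibody assay can detect a much smaller share of egg protein at trace levels than at high ones, for unknown reasons. A correction taken from concentrated samples then understates the content. The correction treats every sample as though it were the reference.

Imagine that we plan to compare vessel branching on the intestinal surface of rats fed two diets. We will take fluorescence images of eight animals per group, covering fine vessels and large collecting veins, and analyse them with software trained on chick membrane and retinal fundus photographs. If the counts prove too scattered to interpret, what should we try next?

The software's training photographs are its reference, and the large veins may lie outside their range. If it redraws them as clusters of smaller vessels, counts will rise wherever a vein crosses the picture, possibly burying a dietary effect. Adding animals would leave that bias intact.

This remains a suspicion for intestine. In fluorescence images of skinfold chambers, which are windows onto living skin, such software can trace one thick vessel as a network and count junctions repeatedly. Counts can be around tenfold too high although total length agrees and the tracing looks persuasive.

So have one person mark junctions in sample images from both groups, then magnify the automated tracing, widest veins first. Each should carry one line, with one marker per fork. If false junctions are common, recount by hand or retrain the software.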